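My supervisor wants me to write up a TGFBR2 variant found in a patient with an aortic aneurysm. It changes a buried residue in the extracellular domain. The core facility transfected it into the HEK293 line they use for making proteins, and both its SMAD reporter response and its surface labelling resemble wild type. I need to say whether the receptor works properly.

So far I only know that it works in cells chosen for making protein. They might fold a shaky receptor that aortic cells couldn't, making both measurements falsely reassuring. That mechanism is unproven, and I don't know how common masking is, so I need my own comparison. I'll run the same assays in vascular smooth muscle cells and an unrelated non-production epithelial line, with known benign and pathogenic variants setting the cutoffs in each. I'll write "normal" only if both agree it passes. If it fails twice, it's damaging, and otherwise I'll leave it indeterminate.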